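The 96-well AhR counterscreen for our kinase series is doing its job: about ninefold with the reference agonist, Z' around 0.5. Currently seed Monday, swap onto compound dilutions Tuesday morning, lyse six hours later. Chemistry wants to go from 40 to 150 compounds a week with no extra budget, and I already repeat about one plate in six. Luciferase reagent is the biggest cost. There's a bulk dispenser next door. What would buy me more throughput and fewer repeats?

I'd move to 384-well plates and use the dispenser for cells and luciferase reagent. At a quarter of the volume per well, 150 compounds will use about as much reagent as 40 do now. A Z' of 0.5 leaves little margin, though, so tighten the assay as you transfer it.

1. Seed in white tissue culture plates, starting at a quarter of your current cell number in 30 µL. Use a sterile cassette, keep the suspension gently mixed, and rest plates for 20 to 30 minutes at room temperature to reduce edge effects.
2. Replace Tuesday's medium swap with 10 µL of 4x compound, keeping final DMSO unchanged. Aspiration adds scatter, and fresh medium can itself activate AhR at six hours, possibly through tryptophan products. Dark storage and 10% serum don't reliably prevent that, so make the 4x in PBS if solubility allows. This is my best bet for reducing repeats.
3. Use a glow reagent that lyses directly in the medium. Compare the recommended volume with half that amount, and price it per plate if you're switching from a flash assay. Bring plates and reagent to room temperature first.
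4. Batch the plates and recover what you can from the tubing, because priming can eat much of your saving.
5. Include 16 vehicle and 16 reference wells per plate, with the agonist on its plateau.

Before switching, run control plates on two or three days, aiming for a Z' of 0.6, then retest about 20 compounds with known results. Look at your old failures too: edge patterns suggest evaporation or temperature, stripes suggest pipetting, and high vehicle counts suggest the medium. If those counts stay high and fall with 10 µM of the antagonist CH-223191, pilot a four hour exposure in PBS alone. Check attachment and rerun your known compounds, since rankings can change with the fluid.

If your reader or compound transfers can't handle 384 wells, use half-area 96-well plates. Testing three concentrations in duplicate, such as 0.1, 1 and 10 µM, and saving full curves for actives can make up the remaining cost.

In either format, check viability when signal falls below vehicle or drops at the top dose, since kinase inhibitors can mask AhR activation through toxicity or luciferase inhibition.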